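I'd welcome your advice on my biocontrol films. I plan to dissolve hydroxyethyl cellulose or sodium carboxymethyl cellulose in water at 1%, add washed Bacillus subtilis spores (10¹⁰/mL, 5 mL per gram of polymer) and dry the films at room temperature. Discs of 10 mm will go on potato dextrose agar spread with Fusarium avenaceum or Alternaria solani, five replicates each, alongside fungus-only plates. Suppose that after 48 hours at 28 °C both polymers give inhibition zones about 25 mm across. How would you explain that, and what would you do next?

A clear zone tells me only that fungus failed to grow there, so I ask what a spore-free disc would do. It would swell and dissolve, perhaps smothering or displacing fungus beneath it. But a 25 mm zone extends 7.5 mm beyond the disc's edge. Neither cellulose ether is appreciably antifungal, both diffuse poorly through agar, and a few milligrams would barely change its water activity or pH. I would expect growth right up to a blank disc, and probably over it.

Could carried-over culture metabolites be responsible? Washing should leave little, compared with what roughly 10⁸ spores in a 2 mg disc can produce after germinating on rich agar.

I would therefore conclude that the spores survived drying, germinated and inhibited both fungi, probably through diffusible lipopeptides and competition as the colony spread. Similar zones suggest that both polymers are adequate carriers, though not necessarily that survival is equal.

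Next I would measure the bacterial colony and the clear margin separately, including blank films for confirmation and equal spore doses on paper discs. I would follow the plates for a week or more, count viable spores after storage, and then test protection on infected seeds or plants.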